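A sequencing read of about a hundred bases is counted only if software can place it on a reference genome. When a duplicated gene's introns have drifted too far, their reads go unplaced, and the copy seems to have no introns at all. More generally, whatever is found by matching can seem to disappear merely by changing.

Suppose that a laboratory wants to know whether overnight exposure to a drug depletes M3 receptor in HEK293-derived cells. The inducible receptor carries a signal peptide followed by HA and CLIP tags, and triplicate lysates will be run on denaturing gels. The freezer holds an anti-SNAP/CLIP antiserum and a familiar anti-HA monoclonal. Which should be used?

The target here also changes, as the cell processes it, and a probe that fits the early version need not fit the late one. The antibody does the software's matching, and mature receptor risks the fate of the drifted introns. On this construct, anti-HA can detect the minor immature form while missing the dominant N-glycosylated one, despite denaturation. The evidence is narrow, and it has not been shown that the sugars themselves hide the tag. But a drug that merely improved maturation could appear to destroy receptor.

The laboratory should choose the antiserum. Parental cells will show which bands are unrelated to the receptor. A culture kept in about 6 µM tunicamycin throughout induction, to block N-glycosylation, should lose the mature band near 110 kDa in favour of a faster one. Depletion should then be judged from the two bands added together and corrected for loading.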